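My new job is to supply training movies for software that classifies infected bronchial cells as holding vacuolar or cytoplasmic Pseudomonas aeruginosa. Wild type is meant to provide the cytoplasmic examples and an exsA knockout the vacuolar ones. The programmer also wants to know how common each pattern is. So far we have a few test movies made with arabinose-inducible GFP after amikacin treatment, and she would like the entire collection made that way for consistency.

Consistency here could cost us the very pattern we want to collect. In bacteria carrying the inducible plasmid, arabinose can weaken the type III secretion system (T3SS), so fewer spread through the cytoplasm. The knockout stays in vacuoles anyway. Our collection would make the strains seem more alike than they are.

I should therefore film wild type with GFP driven by a T3SS promoter, leaving out both the inducible plasmid and the sugar. Cytoplasmic bacteria reliably light up with this reporter. The knockout cannot turn it on, so that strain keeps its present label and receives 1% arabinose after amikacin.

The programmer needs two warnings. Brightness must not be a classification feature, because the promoters differ. Also, wild-type frequencies will describe only T3SS-expressing bacteria, leaving vacuolar ones undercounted. Complete frequencies would need inside/outside antibody staining of matching fixed wells.

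Support for this effect is limited to one strain background and construct. Before filming in bulk, I will score wild-type spread with each label in our bronchial cells.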